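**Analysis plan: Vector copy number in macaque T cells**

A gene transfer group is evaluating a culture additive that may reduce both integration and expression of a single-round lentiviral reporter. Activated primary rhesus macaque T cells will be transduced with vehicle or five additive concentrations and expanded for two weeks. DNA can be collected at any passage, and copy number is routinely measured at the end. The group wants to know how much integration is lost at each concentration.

Copy number in a dividing culture records both how many vectors integrated and how well their host cells subsequently grew. In primary human T cells, those expressing an HIV reporter appear to be outgrown while silent proviruses persist. If that happens here, controls will lose more copies than silenced cultures, and the final harvest could hide or reverse a loss of integration.

**Primary endpoint.** We will measure integrated copies per cell around day 3 by nested Alu-LTR qPCR, validated for macaque DNA and this vector, with a single-copy reference gene. Total vector qPCR would also count unintegrated forms. We will fit the treated-to-vehicle ratio against concentration.

**Selection check.** We will assay the same cultures around day 7 and define retention as day 7 copies divided by day 3 copies. Treated retention divided by vehicle retention gives the late inflation factor.

**Decision rule.** If that factor grows with concentration, later counts will be reported as persisting copies. If it stays near one, day 7 counts are acceptable.

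**Limits.** Outgrowth is inferred from few human donors and may differ in macaques. We will check each animal separately and sample days 2 and 4 to look for earlier drift.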